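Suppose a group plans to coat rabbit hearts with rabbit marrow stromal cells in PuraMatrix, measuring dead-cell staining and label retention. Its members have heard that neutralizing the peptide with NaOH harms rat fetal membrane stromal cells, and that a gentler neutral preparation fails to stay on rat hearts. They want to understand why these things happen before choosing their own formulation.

**1. Why would neutralization kill cells?**

The rat cells show increased death within ten minutes, but the cause is unsettled. NaOH produces compact aggregates, which may do the damage. Pockets of unmixed base, or shear from pipetting into set gel, could also be responsible.

**2. Why does the gentler preparation leave the heart?**

Neutralized, sonicated and centrifuged gel spares cells at ten minutes but almost vanishes from a beating rat heart within an hour, while acidic gel remains. Fragmentation may explain the loss. Base, salts, processing and cell source can all contribute to the contrast, so it cannot be pinned on pH.

**3. What should the rabbit group do?**

It should start with unneutralized peptide in sucrose, mixed just before use with cells in Hanks' balanced salt solution to 0.8–1.0% peptide and 10% sucrose. This keeps rat cells alive for an hour and works on rat hearts. For rabbits, the group should compare dead-cell staining against saline at ten minutes and one hour, or its longest hold if longer, and confirm hour-long retention on the living heart before adopting it.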